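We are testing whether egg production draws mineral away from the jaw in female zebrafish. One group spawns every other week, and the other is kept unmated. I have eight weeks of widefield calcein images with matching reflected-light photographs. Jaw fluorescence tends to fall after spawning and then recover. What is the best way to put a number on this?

People usually average the whole jaw, but that includes breeding tubercles, which females also have. Their dead keratin caps bind up calcein and are often shed after spawning. The signal vanishes within a day and returns in 7–14 days, which could explain your pattern.

Align each female's images and exclude every spot that ever shows tubercles, stained or otherwise, plus their glow. Measure bone and background only outside those spots, because baseline subtraction cannot remove shedding effects. This fix is inferred from anatomy, so confirm any remaining loss by histology or micro-CT.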